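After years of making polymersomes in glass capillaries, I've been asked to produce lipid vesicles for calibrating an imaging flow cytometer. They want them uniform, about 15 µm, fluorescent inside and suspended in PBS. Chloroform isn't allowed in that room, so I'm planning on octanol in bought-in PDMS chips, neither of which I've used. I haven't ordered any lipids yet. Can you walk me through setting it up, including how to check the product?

Octanol-assisted liposome assembly suits this job. Order chips with a six-way junction designed for it, with channels about 10 µm high, and use three pressure controllers. Buy them selectively coated if possible. Otherwise, ask the supplier about plasma activation, then pass 2.5 to 5% PVA through the outer and exit channels for five minutes, protecting the other two with air pressure. Suck dry and bake at 120 °C for 15 minutes. Get spares, since coatings often last only hours.

Order DOPC as powder, because solutions usually come in chloroform, plus a far-red labelled PE. Make a 100 mg/mL stock in ethanol with 0.1 mol% label, store it under argon at minus 20 °C, and dilute to 2 to 5 mg/mL in 1-octanol on the day.

Start with PBS containing 15% v/v glycerol in both aqueous phases. Add 5% poloxamer 188 outside and about 5 µM green fluorescent 10 kDa dextran inside. Filter both and match their osmolarities. Salt can make production harder, so if it struggles, practise with sucrose in place of PBS. If you omit the glycerol, 5% poloxamer can burst vesicles as the octanol separates. This varies between labs, so check dye retention in a small batch. If they burst, try 0.1% w/v, though the octanol may then stay attached, especially in PBS.

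Start the outer stream first, then the octanol, then the inner, at roughly 50 to 100 mbar. Increase the outer flow to shrink the droplets. The octanol should gather into a pocket and bud off within minutes, with no evaporation needed. Collect in a BSA-blocked tube, let the octanol droplets float, and draw from below. Exchange into PBS stepwise over an hour or so, because sudden glycerol removal bursts vesicles.

Image a few hundred, aiming for a diameter CV below 10%. Good vesicles have a green interior and a thin far-red rim, while octanol shows as bright caps or solid droplets. On the cytometer, gate on focused, round singlets and check intensity spread, then repeat the next day for leakage. Run certified beads alongside, since vesicles deform in flow.

If the chips prove troublesome, emulsion transfer with mineral oil is easier, but you would have to gate a much broader size distribution.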